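Seeing a bacterial mutant grow well without manganese, you might decide that its missing gene is irrelevant to manganese scarcity. But if you restored the other metals to the medium, you may have hidden the defect. A little iron can rescue such mutants, possibly by standing in at the same enzymes.

Iron assays have their own version. A common nutrient supplement, casamino acids, can ferry iron into bacteria, so cultures given no iron carrier grow anyway and a test carrier adds little. In each experiment, a routine ingredient does the work of the thing withheld.

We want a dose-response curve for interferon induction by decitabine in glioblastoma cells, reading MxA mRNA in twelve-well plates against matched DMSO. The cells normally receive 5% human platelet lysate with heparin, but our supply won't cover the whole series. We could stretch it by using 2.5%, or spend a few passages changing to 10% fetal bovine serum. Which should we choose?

The curve assumes that zero drug means zero stimulus, although a rich supplement is present throughout. A background input lifts the bottom of any such curve. Lysate corresponds to the iron and the casamino acids, so expect decitabine's fold induction to be understated.

Choose serum. Platelet lysate can activate IRF3 and raise IFN-β and MxA in glioblastoma cells without any drug. Halving it sounds sensible, but signalling remains at 2.5%, something no analogy could tell you. Allow two or three passages in serum, keeping a lysate culture alongside. Compare their unstimulated phospho-STAT1 and transcripts, with serum as the reference, and include serum plus heparin. Extend adaptation if the baseline stays high, then run the curve in one serum lot.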